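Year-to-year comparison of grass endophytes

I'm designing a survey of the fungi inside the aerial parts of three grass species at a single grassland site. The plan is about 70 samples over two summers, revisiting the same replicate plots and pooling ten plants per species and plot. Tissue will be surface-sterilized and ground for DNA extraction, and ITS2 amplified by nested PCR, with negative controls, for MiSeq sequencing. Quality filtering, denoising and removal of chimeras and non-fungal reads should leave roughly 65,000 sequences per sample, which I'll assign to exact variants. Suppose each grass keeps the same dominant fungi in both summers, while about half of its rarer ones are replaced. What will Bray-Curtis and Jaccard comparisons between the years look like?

Let's follow an ITS2 molecule from a fungus inside a leaf. If it belongs to a dominant fungus, it has many identical companions across the ten pooled plants. Some will survive sterilization and grinding, reach the first PCR and collect thousands of reads. Amplification may favour or penalize it, but similarly in both summers, so we should see it at a similar share each time.

A molecule from a rare fungus has a chancier trip. Could we miss most of these for lack of reads or samples? At 65,000 reads, a variant making up 0.01% of the library still expects six or seven. We would need much of the diversity to lie below that level for depth to dominate, which is unlikely in sterilized grass tissue with perhaps tens to hundreds of variants per sample. Seventy pools may not catalogue the whole site, but they give us about a dozen per grass per summer, which is reasonable for this comparison.

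Its tighter bottleneck is getting into the first PCR tube at all, because the second round cannot recover a template that was never there. That dropout, along with picking different plants, will add some apparent turnover. It barely affects the dominant fungi, though, and so tends to reinforce the contrast between our two measures.

We should therefore see fairly low Bray-Curtis dissimilarity between years and much higher presence-absence Jaccard dissimilarity. If the dominants hold steady at 90% of reads, replacing half the remainder gives a Bray-Curtis value of roughly 0.05 on relative abundances, with ordinary fluctuations raising it. For Jaccard, suppose we have 10 dominant and 100 rare variants each year. Replacing 50 leaves 60 shared out of 160, a dissimilarity of about 0.63. The years should largely overlap under Bray-Curtis and separate more under Jaccard, provided the replacements are shared across plots. We can judge both against differences among plots within a year.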